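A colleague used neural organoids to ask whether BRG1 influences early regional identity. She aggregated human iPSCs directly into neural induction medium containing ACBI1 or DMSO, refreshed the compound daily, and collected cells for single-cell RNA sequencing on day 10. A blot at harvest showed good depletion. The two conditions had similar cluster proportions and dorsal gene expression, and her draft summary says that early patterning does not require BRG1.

The conclusion is premature because compound and induction medium arrived together. Her blot establishes depletion at harvest, but the cells may have been sensitive during the opening hours. Remaining BRG1 could have acted then, or its effects on chromatin could have outlasted it. Continued dosing cannot be relied on to recover a missed window.

She should repeat the experiment with ACBI1 added to the iPSCs 24 hours before aggregation and maintained until collection. A sample taken at aggregation should show BRG1 loss with OCT4 and NANOG intact. This addresses any worry that early exposure has compromised pluripotency. That arm and its vehicle control form the main comparison.

Two further sets will separate onset from duration. The first begins treatment on day 0, 1, 2 or 3 and never stops. The second begins on day −1 and stops on one of those days, with BRG1 recovery confirmed. She can screen both by PAX3 and MSX1 qPCR before sequencing.

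These intervals are borrowed from monolayer culture and may shift in organoids. Any phenotype also needs confirmation by SMARCA4 knockdown, since ACBI1 degrades SMARCA2 and PBRM1 as well.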